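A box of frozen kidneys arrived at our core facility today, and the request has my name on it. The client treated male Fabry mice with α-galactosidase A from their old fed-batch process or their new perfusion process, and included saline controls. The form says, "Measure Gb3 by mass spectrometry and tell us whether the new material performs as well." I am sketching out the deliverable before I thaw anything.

I'll compare the processes on non-hydroxylated Gb3 and deliver the mono- and di-hydroxylated sums in their own columns. Those two classes stay roughly where they started in enzyme-treated mouse kidney. Folded into one total, they would cushion any loss of potency, and I might reassure the client wrongly.

That means my acquisition has to capture all three classes, with acyl chains of about 16 to 26 carbons, unsaturated ones included. I'll use accurate masses of protonated ions, searching at +15.9949 and +31.9898 Da from each ordinary species. Pools from control and treated kidneys will fix the list before I see any group results.

For every animal, I'll calculate amounts from the internal standard, correct for protein and add within classes. The report will lead with the new-to-old geometric mean ratio for the non-hydroxylated sum and its confidence interval. Percent of saline follows for each class and overall, so nobody overlooks the remaining substrate.

Since the evidence behind this is slim, I'll check the hydroxylated columns against the saline animals before signing off.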